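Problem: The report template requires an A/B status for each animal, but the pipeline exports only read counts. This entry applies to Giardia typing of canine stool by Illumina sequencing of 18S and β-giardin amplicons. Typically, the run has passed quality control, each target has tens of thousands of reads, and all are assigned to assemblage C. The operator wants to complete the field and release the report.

Action: Enter "undetermined". Sequencing depth cannot recover a template that the PCR failed to amplify, and assays at both targets can miss B in a co-infection. Add a glutamate dehydrogenase amplicon or assemblage-specific PCRs. Coverage depends on primers, so pass known mixtures of C with A and with B through the whole workflow. Report "yes" for reproducible A or B at any target, even if the others disagree. Release "none detected" only when assays shown to reveal both have succeeded for that specimen. If they drop out, keep "undetermined".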